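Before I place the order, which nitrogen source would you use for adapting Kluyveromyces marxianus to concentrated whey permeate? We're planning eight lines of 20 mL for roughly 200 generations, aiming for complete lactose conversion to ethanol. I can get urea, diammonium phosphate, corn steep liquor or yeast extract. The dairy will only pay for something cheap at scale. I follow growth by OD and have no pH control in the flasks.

Order urea. It is cheap enough for the dairy and avoids the acidification that ammonium salts cause. Start at 2 g/L for 100 to 150 g/L lactose, added from a filter-sterilised stock.

The others have narrower uses:

1. Corn steep liquor at 5 g/L helps if vitamins are limiting, but clarify it for OD readings.
2. Yeast extract at 5 g/L makes a good positive control, so buy a little.
3. Diammonium phosphate, with buffering, is preferable for potable ethanol, where urea promotes ethyl carbamate formation.

Before starting, compare 1, 2 and 4 g/L urea against that control and take the lowest dose that finishes the lactose. Time transfers by flask weight loss, checked against residual lactose, because OD can plateau well before fermentation ends.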